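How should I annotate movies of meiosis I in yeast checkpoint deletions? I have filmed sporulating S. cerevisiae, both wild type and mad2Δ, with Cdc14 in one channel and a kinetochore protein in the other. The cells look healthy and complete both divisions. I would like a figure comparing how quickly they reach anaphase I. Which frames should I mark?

Most people would mark Cdc14 release first. That works for wild type and mad3Δ, but mad2Δ and mad1Δ commonly release it before metaphase I kinetochore splitting, inflating the apparent speedup.

Use strains with Rec8-GFP and red kinetochores. Mark when the dispersed kinetochores regroup, when that cluster divides, and when bulk Rec8 abruptly starts disappearing for good. The last is anaphase I, even though a pericentromeric pool remains.

Plot the two successive intervals beside the total. These mutants enter metaphase late and finish it quickly, which one number would obscure.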